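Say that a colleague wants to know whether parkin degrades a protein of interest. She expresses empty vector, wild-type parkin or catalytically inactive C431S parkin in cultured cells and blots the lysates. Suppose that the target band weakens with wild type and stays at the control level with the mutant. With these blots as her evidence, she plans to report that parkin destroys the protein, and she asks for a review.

Her conclusion needs an RNA measurement. Parkin represses transcription as well as ubiquitinating proteins, and C431S can impair that repression too. The band could therefore recover simply because the cells make more of the protein.

She should measure target mRNA alongside protein in all three conditions. If wild type leaves the transcript unchanged, or both constructs lower it equally, she can keep the mutant as her control.

If the mutant represses less, she should try separating the activities by location. She would fuse a nuclear export signal to the N terminus of wild-type parkin, express it stably by lentivirus, and confirm a cytosolic shift by imaging and fractionation. She must also titrate wild type to the fusion's level, since the fusion's much lower abundance could itself weaken repression.

If matched wild type lowers mRNA and protein while the fusion lowers neither, she should pursue transcription with promoter occupancy and a reporter lacking the binding site. If the fusion lowers only protein, she should measure ubiquitination and half-life before reporting degradation.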